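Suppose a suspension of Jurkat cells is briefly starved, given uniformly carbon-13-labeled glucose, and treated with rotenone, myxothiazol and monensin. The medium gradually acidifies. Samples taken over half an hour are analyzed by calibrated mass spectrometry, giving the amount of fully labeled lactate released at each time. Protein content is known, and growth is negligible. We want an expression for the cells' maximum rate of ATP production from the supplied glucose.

Each labeled glucose fermented yields two labeled lactates and two net ATP. With protein mass P and a steady ATP rate J per unit protein, labeled lactate therefore accumulates as L(t) = L(0) + JPt.

If we were counting protons after these drugs, we would need to allow for a possible background term, estimated from identically treated sugar-free cells. Here we count labeled lactate, which can come only from the supplied glucose, so other acid contributes nothing.

Thus J = (dL/dt)/P. Fit the linear part of the time course, divide its slope by protein, and report that capacity directly.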